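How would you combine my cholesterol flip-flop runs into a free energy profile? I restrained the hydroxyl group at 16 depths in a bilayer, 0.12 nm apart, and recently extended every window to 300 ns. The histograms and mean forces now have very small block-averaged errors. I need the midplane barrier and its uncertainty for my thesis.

Use a Gaussian process on values and derivatives, with window offsets marginalized, and leave its noise unknown. Give all histogram free energies one variance and all mean forces another. Sample both alongside the kernel's amplitude and length scale, under broad log-normal priors.

Extending your runs reduced sampling error, but the kernel is as imperfect as before. Locking in those small errors could force a very short length scale and a jagged, unreliable barrier.

Expect the learned noise to be larger. Few checks of this advice exist, so compare your barrier with a weighted histogram estimate.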